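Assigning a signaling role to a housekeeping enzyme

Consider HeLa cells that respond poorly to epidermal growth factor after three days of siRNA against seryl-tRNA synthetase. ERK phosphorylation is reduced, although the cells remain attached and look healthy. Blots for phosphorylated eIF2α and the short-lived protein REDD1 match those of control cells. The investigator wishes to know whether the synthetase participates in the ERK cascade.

Such cells may be translating normally or at only a third of the usual rate. The blots cannot tell which, since inhibition can bypass eIF2α and protein turnover can adapt over days. How often these markers mislead is unknown, so every knockdown needs its own rate measurement.

On day three, supply [³⁵S]methionine/cysteine for two hours in full medium with serum. Define background with 100 µM cycloheximide, added 30 minutes earlier. Normalize acid-precipitable counts to cell number, subtract background from all samples, and divide the knockdown value by the non-targeting value. Do the same for any synthetase used as a comparison. Because ERK influences translation, also label ERK-depleted cells to gauge how much of a decline might follow from the signaling defect.

Where synthesis is reduced, bracket the reduction with cycloheximide for three full days, renewing drug and medium daily, and confirm with lactimidomycin. Report phospho-ERK, total ERK and their ratio. If the drugs mimic the knockdown, reduced translation may suffice. If not, it is an unlikely cause, although selective loss of a regulator remains an alternative to direct signaling.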